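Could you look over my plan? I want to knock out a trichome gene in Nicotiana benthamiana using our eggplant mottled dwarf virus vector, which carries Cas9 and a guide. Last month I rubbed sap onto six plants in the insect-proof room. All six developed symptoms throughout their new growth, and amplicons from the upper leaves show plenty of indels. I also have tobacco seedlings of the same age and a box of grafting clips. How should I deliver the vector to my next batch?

Keep rubbing sap directly onto the leaves. Grafting earns its extra weeks when the target resists mechanical inoculation, as tobacco does with this vector. In that case you would make tobacco the rootstock, let an N. benthamiana scion heal on top, and inoculate the scion. Your target is N. benthamiana itself, and your rubbed plants already show systemic infection and editing, so there is no entry barrier for a graft to bypass. Inoculate two leaves per plant with fresh sap, rinse them, and sequence the young symptomatic leaves as before.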